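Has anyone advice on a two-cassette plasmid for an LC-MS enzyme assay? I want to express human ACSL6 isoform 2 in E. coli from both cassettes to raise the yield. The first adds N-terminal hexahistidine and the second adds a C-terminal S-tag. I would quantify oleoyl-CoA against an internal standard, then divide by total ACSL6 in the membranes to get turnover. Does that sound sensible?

Use only the hexahistidine cassette, with a stop codon right after the native sequence. Your two products are not equivalent. In bacterial membranes, the C-terminal S-tag version manages only about a tenth of the other's rate at 5 μM oleate, and it also suppresses the N-tagged version when they are co-expressed. The mass spectrometer would accurately measure the output of an impaired mixture.

It isn't settled whether any C-terminal addition would cause the loss or just this one. Experience also varies from lab to lab, so check with your own membranes.

Put each tagged form, and an untagged form, alone into the same vector. Prepare membranes three times independently and measure initial rates at 5 μM and saturating oleate, with Triton X-100 below 0.1 mM. Take off the empty-vector rate, then normalise every sample with the same anti-ACSL antibody.

Provided the untagged enzyme is well above background, accept a tagged form that equals it. Failing that, quote turnover from the untagged membranes.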